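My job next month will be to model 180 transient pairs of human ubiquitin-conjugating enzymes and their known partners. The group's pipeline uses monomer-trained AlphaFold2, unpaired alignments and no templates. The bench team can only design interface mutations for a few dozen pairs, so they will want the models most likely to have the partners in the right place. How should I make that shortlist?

My instinct is to sort by interface pLDDT, but I am comparing models across different complexes, and on that task it does no better than pTM. Interface energy after relaxation should put a wrong model above a near-native one only about a third as often. That matters when each mistake costs a round of cloning.

So I need FastRelax first, with backbone and side chains tethered to their input positions and no constraint ramping. I'll enable input side chains, -ex1, -ex2, hydrogen optimisation and His/Asn/Gln flips. Then InterfaceAnalyzer with REF15 will give me cross-interface binding energies, and the most negative go on top.

I shouldn't promise that gain yet, since labs get different results. I'll put about 25 similar solved complexes through our pipeline, assign CAPRI grades, and compare ROC AUCs for energy, interface area, interface pLDDT and pTM, resampling whole complexes. That set can also test −16 Rosetta units as a provisional ceiling. Unless a cheaper score clearly keeps up, the bench team gets the list ordered by energy.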